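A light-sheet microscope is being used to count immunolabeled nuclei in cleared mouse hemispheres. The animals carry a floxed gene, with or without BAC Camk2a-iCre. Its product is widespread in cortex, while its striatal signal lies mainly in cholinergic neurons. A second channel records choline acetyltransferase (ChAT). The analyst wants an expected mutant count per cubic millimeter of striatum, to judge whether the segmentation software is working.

The usual expectation is an unchanged count, because Camk2a drivers supposedly target only projection neurons. That would make correct segmentation look faulty, since this line also recombines in most striatal cholinergic cells.

Let controls contain N positive nuclei per unit volume, of which a fraction f are cholinergic. Even brief Cre expression deletes permanently, so the relevant quantity is r, the fraction of ChAT cells labeled in a lineage reporter cross.

After existing protein clears, Nf(1 − r) cholinergic nuclei remain positive. Other expressing cells, if spared, contribute N(1 − f). Adding these terms and dividing by N gives:

Mutant/control = 1 − f × r.

With f close to 1 and r around 0.8, only a fifth remain. A locus that recombines more readily than the reporter might leave a tenth.

Nothing in this derivation requires cell death, so ChAT density should hold steady and must be counted separately. The value 0.8 has narrow support, from rostral dorsal striatum in young mice. Measure r across your imaged volume, and obtain f from your double-labeled controls.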